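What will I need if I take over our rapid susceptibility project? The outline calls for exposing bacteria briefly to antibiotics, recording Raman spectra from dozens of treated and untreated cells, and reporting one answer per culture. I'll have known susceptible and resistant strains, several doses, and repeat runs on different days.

I should see the cells before averaging them. In susceptible laboratory E. coli, two hours of gentamicin or amoxicillin produces opposite spectral shifts alongside unchanged cells. If my bacteria do likewise, means will understate their response.

I'll plot single-cell principal component scores against controls, by dose and day. Given a clear one-sided shift, I'll try averaging. Given two tails, I'll try a radial-kernel support vector machine, trained on untreated and inhibited cells, followed by majority voting. Its advantage is uncertain, so I'll test both on reserved days, resistant strains included, and keep the better.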